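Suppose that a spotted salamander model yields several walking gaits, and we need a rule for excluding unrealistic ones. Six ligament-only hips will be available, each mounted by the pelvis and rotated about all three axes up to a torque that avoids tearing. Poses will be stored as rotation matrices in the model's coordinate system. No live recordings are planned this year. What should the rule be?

Any rule here must reach from six tested individuals to all the untested ones. The edge of a sample is a poor place for a sharp cutoff. Even an unbiased maximum of six is beaten by one newcomer in seven, and stopping early to prevent damage may shrink it further.

A simple inside-or-outside rule would therefore lean towards false rejection, and could remove the gait that the animal uses.

The ligament-only envelope is not an outer limit on living motion. Everyday salamander walking can need about 20° more hip extension than the most mobile of a few cadavers, whose maxima can span over 40°. Because the evidence is scant and the cause open, adding a fixed 20° is not justified either.

Grade the gaits instead. For each disputed pose A, find the nearest sampled pose B, using the angle arccos((trace(AᵀB) − 1)/2). Calculate the same distance for each hip's extreme poses against the other five, to provide a yardstick, though it cannot expose undersampling shared by all six. Exclude gaits that require interpenetration or disarticulation, or lie far beyond plausible variation. Retain those whose excess resembles the differences among specimens, give that excess in degrees, and mark them as awaiting confirmation from living kinematics.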